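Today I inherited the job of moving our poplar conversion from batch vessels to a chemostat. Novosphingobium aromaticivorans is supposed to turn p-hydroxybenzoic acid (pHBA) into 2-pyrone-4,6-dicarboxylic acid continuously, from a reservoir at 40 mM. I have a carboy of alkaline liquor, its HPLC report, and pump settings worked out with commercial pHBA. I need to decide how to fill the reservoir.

Above all, I must extract selectively, using ethyl acetate at pH 5.5 and then drawing the pHBA back into repeated portions of plain water. I will assay those portions, concentrate them to about 75 mM and neutralize with ammonium hydroxide.

Going to pH 2 and stripping the extract to an oil would be quicker. But other acids apparently come along, and I could need four ammonium ions for each pHBA. A few extra aromatics would not repay that inhibition. Continuous flow will not rescue me either, because the reservoir keeps supplying the salt.

My acceptance test is therefore R, measured ammonium divided by pHBA in moles. At 40 mM, R = 1 brings 40 mM ammonium and R = 4 brings 160 mM. Tentatively allowing 0.6 per pHBA for pH control adds 24 mM. Only the cleaner feed stays under roughly 100 mM, where conversion starts to suffer.

These guides rest on little evidence, so I will measure ammonium at steady state and watch the outflow for pHBA and protocatechuate. If R is high, I will repurify before starting.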